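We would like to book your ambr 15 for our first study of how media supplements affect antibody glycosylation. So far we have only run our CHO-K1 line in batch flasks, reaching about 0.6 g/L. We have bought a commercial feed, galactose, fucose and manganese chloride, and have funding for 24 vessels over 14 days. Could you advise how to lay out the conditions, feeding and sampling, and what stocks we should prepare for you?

I'd use this run to establish a fed-batch baseline and screen the supplements together, since feeding itself changes glycosylation. If possible, try the feed in flasks beforehand at the supplier's recommended rate.

Allocate 16 vessels to all eight combinations, in duplicate, of galactose (replacing 0 or 42% of fed glucose by mass), manganese (0 or 1 µM added) and fucose (replacing 0 or 33%). These sugars can look inactive when added on top of full glucose, though this varies between processes, so compare both ways in your flasks. Use four vessels for midpoint doses and four for unsupplemented duplicates at 70% and 130% of the standard feed. If your antibody is already over 95% fucosylated, drop fucose and test more manganese levels instead.

Seed at 0.5 million cells/mL in about 13 mL, at 36.5°C, pH 7.0 and 40% dissolved oxygen. Feed from day 3, typically around 3% daily depending on the product, and keep control glucose at 2 to 6 g/L. Split the manganese across days 3, 5 and 7. Substitute the sugars at every feed from day 4, matching the controls' total sugar. If glucose nears depletion, lower the replaced share, since top-ups change the ratio.

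Check counts and metabolites every one to two days, including ammonia and osmolality, and glucose daily once feeding starts. Collect titer and glycan samples on days 7, 10 and 14, keeping volumes above 10 mL. Harvest earlier if viability falls below 70%.

Please bring sterile-filtered stocks of 500 mM galactose (50 mL), 1 M fucose (20 mL), 0.1 mM manganese chloride in water (20 mL) and 400 g/L glucose (100 mL), plus 1 L medium, 250 mL feed and mycoplasma-tested cells above 95% viability. Ask your supplier whether the feed already contains manganese or galactose, which could mask their effects. Its glucose counts toward total sugar, so you may need a glucose-free version.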